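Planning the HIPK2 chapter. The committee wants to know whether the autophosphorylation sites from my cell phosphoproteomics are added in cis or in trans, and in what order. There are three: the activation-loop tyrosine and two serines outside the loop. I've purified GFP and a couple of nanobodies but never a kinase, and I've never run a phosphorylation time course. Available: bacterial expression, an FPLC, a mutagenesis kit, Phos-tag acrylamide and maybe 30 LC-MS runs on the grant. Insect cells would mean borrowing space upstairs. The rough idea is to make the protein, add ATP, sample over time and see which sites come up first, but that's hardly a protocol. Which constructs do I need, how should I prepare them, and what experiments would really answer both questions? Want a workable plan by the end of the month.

Use phosphatase-treated bacterial protein, with kinase-dead mixing for cis versus trans and site mutants for order. My bet is tyrosine first, in cis, then the serines. The catch is that HIPK2 autophosphorylates during expression, so simply adding ATP may show nothing.

1. Make wild type, a catalytic lysine mutant, the loop Tyr-to-Phe and each Ser-to-Ala. Use a cleavable His-MBP tag and the shortest construct covering the kinase domain and both serines. Check isoform numbering.
2. Co-express with lambda phosphatase, inducing with 0.2 mM IPTG overnight at 18 °C. Purify by nickel and size exclusion in 25 mM HEPES pH 7.5, 300 mM NaCl, 5% glycerol and 0.5 mM TCEP. Borrow insect cells only if the necessary construct is insoluble.
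3. Confirm the starting state by MS. This is your first milestone, along with showing that ATP restores phosphorylation.
4. Incubate 1 µM kinase with 1 mM ATP, 10 mM MgCl2 and 1 mM vanadate at 30 °C. Sample at 0, 1, 3, 10, 30 and 90 minutes. Optimise on Phos-tag, quenching in SDS buffer because EDTA distorts those gels.
5. Mix cleaved wild type with tagged kinase-dead protein, separable by size. Phosphorylation of the dead protein shows trans. Then vary wild type from 0.1 to 3 µM, loading equal protein: a constant initial rate per molecule supports cis.
6. Compare mutant time courses. Timing gives order, while mutants test dependence. Tyr-to-Phe also lowers general activity, so measure that on a peptide before claiming a strict sequence.
7. Spend roughly four MS runs on starting material, twelve on duplicate time courses, eight on mixing and dilution, and six on mutants. Check first that your protease gives a usable peptide for each site.

If any site resists dephosphorylation or never returns, it may be added during folding, so test wild type and kinase-dead by cell-free translation. For a folding-dependent serine, you could also try Asp and Glu at the loop tyrosine, expressed at about 6 °C without phosphatase. Cold holds the reaction back while the mutation mimics the earlier phosphorylation. This works for Ser97 of the related DYRK1A (with Y319E) but may not carry over to HIPK2, so check that the protein is soluble and gains the phosphate with ATP. A serine that never appears may belong to another kinase in cells.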